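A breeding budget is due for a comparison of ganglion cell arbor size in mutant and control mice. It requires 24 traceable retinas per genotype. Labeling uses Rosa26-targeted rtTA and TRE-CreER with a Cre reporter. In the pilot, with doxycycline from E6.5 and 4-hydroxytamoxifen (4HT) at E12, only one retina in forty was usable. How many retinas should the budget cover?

Tet-driven CreER can become uninducible unless switched on early in embryogenesis, probably because its promoter is silenced. Labeling requires CreER, so the usable fraction p collapses when doxycycline begins after about E5, whatever the 4HT dose.

Since expected yield is p times the number collected, you need at least 24/p retinas. The resulting 960 per genotype reflects the late start.

Repeat the pilot with doxycycline from E3 through E13, titrate 4HT at E12, and include doxycycline-only controls. Budget from the new p. If half prove usable, collect at least 48 per genotype across several litters.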